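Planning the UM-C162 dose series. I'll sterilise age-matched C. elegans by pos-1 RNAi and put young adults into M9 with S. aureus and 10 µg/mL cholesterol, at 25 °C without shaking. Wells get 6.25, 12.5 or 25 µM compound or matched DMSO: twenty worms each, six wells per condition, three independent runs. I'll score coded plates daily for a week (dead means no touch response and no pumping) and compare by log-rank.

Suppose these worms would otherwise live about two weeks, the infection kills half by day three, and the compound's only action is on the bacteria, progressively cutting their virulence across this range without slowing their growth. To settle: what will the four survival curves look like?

I start from what sets the time of death. Bacterial growth is unchanged, so every well should offer similar exposure and food, while the damage done by those bacteria falls with dose. If I ended up with misleading curves despite a normal-looking DMSO control, what could have happened?

One possibility is that the compound changes worm lifespan by itself, which an infected solvent control could not reveal. That would matter for an uncharacterised compound, but here its only action is on the bacteria, so I can set it aside. With a natural lifespan of about two weeks, ageing should also contribute little over seven days.

Another is a cause of death that reduced virulence cannot relieve. Internal hatching is the obvious one in liquid, but pos-1 RNAi kills the embryos, and appreciable escape would show up as larvae. Unshaken bacterial suspensions can also run short of oxygen, and that could pass for infection in the control. To flatten the dose response, though, it would have to cause much of the early mortality. The stated killing comes from infection, and ordinary shallow wells make lethal oxygen depletion unlikely. Requiring both loss of touch response and loss of pumping also makes it less likely that I would count sluggish worms as dead.

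I therefore expect four descending, stepped curves ordered by dose. DMSO will fall fastest, crossing 50% around day three, with probably few survivors by day seven. The 6.25 µM curve will lie above and to the right of it, followed by 12.5 µM, with 25 µM highest. Protection need not be complete, and neighbouring doses may overlap early or be too close for log-rank to separate. If more than half the worms in a group survive the week, I will censor the survivors at day seven and report the median as not reached.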